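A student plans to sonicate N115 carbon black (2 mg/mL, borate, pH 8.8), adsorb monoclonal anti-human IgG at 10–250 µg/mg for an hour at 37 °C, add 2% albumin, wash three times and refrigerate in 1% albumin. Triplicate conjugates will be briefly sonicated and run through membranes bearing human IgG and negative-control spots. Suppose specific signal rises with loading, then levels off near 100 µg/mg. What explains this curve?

The lowest loadings leave much of the carbon bare, so clumping could conceivably depress the start of the curve. However, 2% albumin supplies roughly 10 mg of protein per milligram of carbon, forty times the highest antibody dose. It coats the remaining surface, storage in albumin maintains that coat, and sonication breaks up loose clusters formed earlier. Aggregation is therefore unlikely to shape the result.

The curve reflects ordinary saturation. More antibody gives each particle more binding sites, so more carbon is captured on the IgG spot. Near 100 µg/mg, the accessible surface is full or already carries enough antibody for maximal capture, making this a sensible working loading.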